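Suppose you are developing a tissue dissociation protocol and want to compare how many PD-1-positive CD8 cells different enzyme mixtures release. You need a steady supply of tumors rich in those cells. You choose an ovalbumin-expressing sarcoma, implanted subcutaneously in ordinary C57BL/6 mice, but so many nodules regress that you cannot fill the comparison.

Bigger inocula still face early CD8 attack, so suspend that attack. Administer depleting anti-CD8 just once, 200 µg intraperitoneally, on implantation day. Every graft may then take. Wait roughly three weeks, tracking blood recovery, and endogenous CD8 cells should crowd the tumors and express exhaustion markers. Sarcomas need their own isotype-controlled pilot, since evidence is limited.

Should these mice enter immunotherapy experiments, add treated, undepleted controls and CD103 staining. Disturbing immunity at implantation can forfeit cures from radiation plus anti-CTLA4. Whether that happens with therapy begun three weeks after depletion is unknown.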